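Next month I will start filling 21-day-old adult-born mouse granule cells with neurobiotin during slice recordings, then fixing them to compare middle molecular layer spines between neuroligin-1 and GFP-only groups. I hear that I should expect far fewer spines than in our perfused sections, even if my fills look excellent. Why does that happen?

You should indeed expect only a shade over half the density, and excellent fills can share that deficit. Perhaps slicing or filling makes spines pull back, or perhaps brief fills in thick tissue miss slender spines that amplified GFP reveals.

Before exchanging densities between preparations, count both groups with identical anti-GFP staining in perfused, unpatched slice and filled cells, matching age, layer and depth, and score neurobiotin too. That shows where the drop enters. Neuroligin-1's fold increase is similar in both preparations, so begin by comparing against equally handled, filled GFP-only controls.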